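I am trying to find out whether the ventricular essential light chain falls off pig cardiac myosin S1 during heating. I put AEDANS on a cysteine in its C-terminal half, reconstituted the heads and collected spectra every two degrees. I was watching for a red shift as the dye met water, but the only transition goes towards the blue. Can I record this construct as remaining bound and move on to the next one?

Not yet, because release itself can shift AEDANS to the blue. The detached chain supplies its own environment for the dye, which need not become wetter. Scan your labelled chain with and without heavy chain, unheated and in identical buffer, exciting at 365 nm. That difference defines dissociation for your construct, and the evidence is too sparse to assume it. Next, warm the isolated chain while following I450/I535. If it starts bluer and shows no step, your transition probably reflects release during regulatory-domain melting. If the starting spectra coincide, something beyond release is needed.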